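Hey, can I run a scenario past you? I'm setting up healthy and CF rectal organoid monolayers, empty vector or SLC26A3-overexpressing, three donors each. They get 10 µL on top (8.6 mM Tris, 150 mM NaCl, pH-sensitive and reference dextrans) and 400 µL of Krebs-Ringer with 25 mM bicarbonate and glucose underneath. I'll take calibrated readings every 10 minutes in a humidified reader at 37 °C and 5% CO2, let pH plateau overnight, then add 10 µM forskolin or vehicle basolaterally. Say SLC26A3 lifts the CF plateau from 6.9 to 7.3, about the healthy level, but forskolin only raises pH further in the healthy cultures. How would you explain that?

My first thought is that this kind of surface pH assay comes from airway cultures, and it relies on a tight epithelium maintaining a small apical volume separately from the bath. Confluent rectal monolayers also form a tight barrier. They can absorb or secrete fluid, but the reference dextran largely corrects for changes in dye concentration. A major leak would pull every culture towards the bath pH of about 7.4, which doesn't fit a CF plateau of 6.9 or a selective forskolin response.

I also wonder whether starting in bicarbonate-free Tris could set the values. Ten microlitres contains only 86 nmol of Tris, against 10 µmol of bicarbonate underneath. CO2 enters that thin layer within minutes, and the cells then have all night to adjust it. At 5% CO2, pH 6.9 and 7.3 correspond to roughly 8 and 19 mM bicarbonate. Tris takes up or releases only about 1 mM of protons across that interval, so it could shape the early trace and slightly slow later changes, but it can't plausibly create the gap, especially as every group gets it.

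Could the rescued CF cultures simply have hit a ceiling? The healthy cultures start at about the same pH and still rise, so I don't see a limit imposed by the dye or the bath.

I'd read this as rescue of resting pH without rescue of cAMP-stimulated secretion. SLC26A3 exchanges luminal chloride for cellular bicarbonate, and your 150 mM apical NaCl gives it ample substrate, so overexpression can alkalinise the surface without functional CFTR. The extra rise with forskolin needs CFTR, which conducts bicarbonate and recycles chloride to support exchange, and additional SLC26A3 can't replace that regulated pathway. If you want to confirm it, I'd expect SLC26A3 inhibition to lower the rescued plateau and CFTR inhibition to blunt the healthy forskolin response.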